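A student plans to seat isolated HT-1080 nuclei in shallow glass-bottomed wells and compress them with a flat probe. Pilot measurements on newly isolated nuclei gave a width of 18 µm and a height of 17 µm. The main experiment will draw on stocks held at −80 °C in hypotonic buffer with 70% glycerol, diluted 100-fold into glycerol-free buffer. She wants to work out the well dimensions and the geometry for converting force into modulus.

Take all dimensions from thawed nuclei, and compare stiffness only between samples stored alike. The reasoning follows what happens to each nucleus.

1. Storage changes its size. If glycerol simply left through the pores and everything reversed, the pilot values would hold. Instead, shrinkage can persist, for unknown reasons. Estimate width as 0.74 × 18 ≈ 13.3 µm and height as 0.67 × 17 ≈ 11.4 µm. Volume scales roughly as width squared times height, so only about 40% remains.

2. These multipliers have a narrow basis and do not cover fixed nuclei, nuclei frozen in cells or other media. Replace them with thawed-to-fresh ratios from one divided preparation, measuring at least 20 nuclei each way on glass in the final buffer. Repeat at the working delay to detect recovery.

3. The nucleus adheres and flattens, so width no longer determines height. Average its long and short optical axes to obtain 2R. Obtain h from the difference between probe contact positions on the nucleus and adjacent glass.

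4. Nuclei vary in width by several micrometres. Size the wells from the thawed distribution, adding clearance last.

5. Flattening creates a contact patch before any load is applied. Write the flattening as δ = 2R − h. The approximate contact relation a² = Rδ then gives an adhesive contact radius a = √(R(2R − h)). Calculate this for each nucleus and use it in a two-plate model that includes adhesion.

6. Apparent modulus also varies with size, roughly as R^−2.2 across cell lines. If storage follows that trend, the modulus rises by 0.74^−2.2, or about twofold. This is an extrapolation, so check it against a fresh control. Match indentation and frequency, and plot modulus against R.

A softer, more viscous response at shallow indentation can survive freezing, so seeing it does not justify returning to the pilot dimensions.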